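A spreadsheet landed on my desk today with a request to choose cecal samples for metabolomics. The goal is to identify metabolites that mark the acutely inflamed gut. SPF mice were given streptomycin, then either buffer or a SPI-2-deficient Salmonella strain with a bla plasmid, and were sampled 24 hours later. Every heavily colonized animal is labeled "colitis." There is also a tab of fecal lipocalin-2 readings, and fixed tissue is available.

Any marker I find will depend on those labels, and they rest on colonization alone. I cannot assume that SPI-1 made these animals inflamed. With this mutant, streptomycin-treated mice may carry 10^9 CFU/g and still have a nearly quiet cecum on day one. I might end up reporting markers of Salmonella growth as markers of colitis.

I will therefore compare the lipocalin-2 readings with the 200 ng/g threshold and have the tissue scored. If inflammation is mostly absent, I will hold the submission and request a cohort pretreated with ampicillin. It leaves a different microbiota, and early lipocalin-2 tends to be higher by a factor of about a hundred.

After checking the strain's resistance, we would give one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, with 5 × 10^7 CFU by mouth 24 hours afterward. Buffer controls need the same antibiotic, so I cannot reuse the old ones.

This advice rests on small numbers of animals. Before paying for metabolomics, I want a pilot here showing low preinfection lipocalin-2, a strong rise, and matching histology.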